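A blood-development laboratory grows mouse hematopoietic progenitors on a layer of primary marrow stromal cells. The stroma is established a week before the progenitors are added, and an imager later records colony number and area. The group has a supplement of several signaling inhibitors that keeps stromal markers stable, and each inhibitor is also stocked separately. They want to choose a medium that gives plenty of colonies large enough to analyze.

Colony number equals cells seeded multiplied by the probability of establishing a colony. Area depends on subsequent growth. Stromal markers measure neither quantity, so they cannot identify the best medium.

Let Y be the colony endpoint of interest. For each additive, define r = Y(additive)/Y(base). Predicting a mixture as Y(base) × r1 × r2 assumes that each compound acts identically in the other's presence. Interacting pathways can break that assumption, so two ratios above one may still produce a combined ratio below one.

Malaria liver cultures illustrate both problems. The five-compound cocktail that keeps hepatocytes differentiated is poor for P. falciparum schizont counts and size, though three ingredients help on their own. Whether this stromal supplement behaves similarly has to be measured.

First obtain r for each inhibitor, separately for colony count and median area. Then calculate Q = Y(mixture)/max[Y(base), Y(best ingredient)], using the same stromal and progenitor preparations throughout each run. Count stromal nuclei to detect feeder loss. Retain the mixture only if Q stays above one across at least three independent runs.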